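Test citrated blood minutes after collection, and you might conclude that calcium is a poor diluent additive for measuring platelet clumping. With the activator TRAP, plain saline apparently wins then, but after half an hour calcium wins. Nobody knows why.

Likewise, give programs that assemble RNA sequences the same lightly trimmed reads, and SOAPdenovo-Trans looks worse than it need be, probably because leftover errors trouble it more. Stricter trimming helps it considerably. Each ranking depends on something held fixed.

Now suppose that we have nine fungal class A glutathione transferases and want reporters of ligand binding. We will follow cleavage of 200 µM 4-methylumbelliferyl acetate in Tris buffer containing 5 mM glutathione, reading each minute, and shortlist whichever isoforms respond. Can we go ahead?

We too have fixed one condition for varied contestants, and that handicaps any that prefer another. Glutathione corresponds to the delay or the trimming, so our shortlist may omit good enzymes.

What you need to know is that these isoforms can cleave the ester slowly on their own. Glutathione accelerates some and leaves others undetectable, probably through overlapping binding sites. So give each, at 2 µM, an hour with glutathione and an hour without, each against its own enzyme-free blank. Let a clear slope in either qualify it, and test your ligands as inhibitors of the reaction without glutathione.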